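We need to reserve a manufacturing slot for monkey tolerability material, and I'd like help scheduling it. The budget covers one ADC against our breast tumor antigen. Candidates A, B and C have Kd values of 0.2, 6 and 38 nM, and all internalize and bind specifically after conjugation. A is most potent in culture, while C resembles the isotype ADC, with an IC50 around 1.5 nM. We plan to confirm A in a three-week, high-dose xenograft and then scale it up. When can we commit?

Commit after comparing all three at reduced doses, because you may otherwise manufacture the wrong molecule. At the isotype IC50, candidate C's estimated occupancy is 1.5/(1.5 + 38), about 4%, against 88% for A. Background killing therefore masks whatever C can do. In animals it may reach more tumor cells and clear more slowly, and a short, high-dose test of A would never reveal that.

Prepare research batches of all three and the isotype with matched drug loading. Dose them equimolarly at levels about threefold apart, in parallel to save time, and go lower if they remain tied. Schedule tumor staining for human IgG at 24–72 hours, blood sampling for at least three weeks, and regrowth measurements for six to seven. The case for moderate affinity rests on little evidence, so A could still prevail.

Set the commitment date about two months after first dosing, and choose on durable low-dose control and tolerability. Leave contingency for a payload change, because the mouse winner may still be poorly tolerated in monkeys.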